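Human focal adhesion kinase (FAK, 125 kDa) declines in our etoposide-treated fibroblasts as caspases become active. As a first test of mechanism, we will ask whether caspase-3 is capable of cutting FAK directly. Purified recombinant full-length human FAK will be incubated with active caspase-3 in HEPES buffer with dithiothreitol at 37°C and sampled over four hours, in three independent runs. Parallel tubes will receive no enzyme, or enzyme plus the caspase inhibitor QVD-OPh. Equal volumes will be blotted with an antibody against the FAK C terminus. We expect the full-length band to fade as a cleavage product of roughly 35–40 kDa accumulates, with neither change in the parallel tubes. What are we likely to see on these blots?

If caspase-3 cuts FAK directly, I should see the 125 kDa band fade and a smaller C-terminal band grow. First I need a plausible site. Human FAK has a DQTD motif ending at Asp772, which suits caspase-3's preference for DxxD. It lies in the flexible region between the kinase and focal adhesion targeting domains, so it should be accessible without phosphorylation or binding partners. HEPES with dithiothreitol at 37°C also suits this cysteine protease.

Would the antibody see the product? Cutting a 1,052-residue protein there releases 280 residues, or about 31 kDa, and this proline-rich piece could easily run near 35 kDa. It carries the C-terminal epitope, and most of its far end is a compact helical bundle that should resist further cutting. The complementary fragment of roughly 90 kDa would be invisible.

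Could I get the same picture without caspase cleavage? FAK might aggregate or stick to the tube over four hours, but that would not create a discrete fragment, and it should also happen without enzyme. A protease contaminating the FAK would likewise act in the no-enzyme tube. One arriving with the caspase is a better candidate, but an unrelated protease should keep working in QVD-OPh. Equal volumes are appropriate because every tube starts with the same amount of substrate, and three runs guard against a loading accident.

Cleavage in a tube would not establish what removes FAK in the fibroblasts, but the question here is only whether the enzyme is capable of it.

I therefore expect full-length FAK to decline as a band near 35 kDa accumulates, with both parallel tubes essentially unchanged. Digestion may be incomplete, depending on the amount of enzyme, without altering that reading. I would run the experiment as planned.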